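When a microprobe travels a short way into agarose, the force after puncture tracks the shape of the crack. Over the first 1.5 mm, sharp, thin polyimide tips cut straight cracks at nearly constant force. Flat ends open conical cracks, and force climbs to about ten times that on a sharp tip, while penetration falls well short of probe travel. Reading that rise simply as friction on a lengthening buried shaft misleads, because the higher force comes with less shaft buried.

The likely cause is that a conical crack leaves the probe compressing the gel ahead. Friction or adhesion that grows with contact pressure could also carry much of the load.

To favor straight cracks in short insertions, use a 15–45° tip at 25.4 µm thickness, or a 20° tip at 12.7–50.8 µm. Avoid 60° at 25.4 µm and 20° at 76.2 µm, which give either crack shape. Thinner shanks buckle more easily.

Results differ between labs, so check your own system before interpreting a rising slope:

1. Record several insertions and withdrawals in fresh gel at your working depth and speed.
2. Repeat while filming with DiI dye (2 mg/mL in ethanol), which stains cracks within seconds. Trust the images only if forces match the undyed runs.
3. If cones appear, sharpen or thin the tip. If cracks are straight, keep it.
4. If withdrawal takes a substantial pull, or force climbs without cones, try lubrication and image again.

Crack shape does not reveal what carries the load. A weak withdrawal pull does not exclude friction during insertion, and lubrication might itself change the crack.

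The pattern is established for polyimide shanks about 90 µm wide, driven 1.5 mm into 0.6% agarose at 50 µm/s. Do not assume that it holds deeper, with other materials or in brain, or predict force from geometry alone. Even a sharp probe's force can rise about fivefold over 6 mm in agar, and lubricating a silicon probe can cut peak force about eightfold. Blaming friction or adhesion is right for a sustained pull during withdrawal, because gel compressed ahead would push the probe out.

Choose a sharp, thin tip, and if force still climbs, image the crack and check friction before attributing the rise to either.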